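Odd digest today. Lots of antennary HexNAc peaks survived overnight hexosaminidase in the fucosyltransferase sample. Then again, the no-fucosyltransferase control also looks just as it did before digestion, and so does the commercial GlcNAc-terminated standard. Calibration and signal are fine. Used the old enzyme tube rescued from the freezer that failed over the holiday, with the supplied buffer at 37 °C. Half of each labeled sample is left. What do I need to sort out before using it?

The rescued hexosaminidase is most likely dead. Your GlcNAc-terminated standard should have digested, so the surviving peaks tell you nothing about fucosylation yet. Keep the remaining halves frozen until you have a digest that works.

Get fresh enzyme and buffer, and check the specificity. If your antennae might be LacdiNAc, you need an enzyme that also removes beta-linked GalNAc, such as jack bean hexosaminidase, rather than a GlcNAc-specific one.

Digest the standard overnight at 37 °C with old enzyme, new enzyme and no enzyme, using the supplier's dose and buffer (usually around pH 5). Look for losses of 203 Da per HexNAc. If only the new tube works, discard the old one. If neither does, check the final pH and clean up the standard, since leftover acid or labeling reagents can inhibit digestion.

Next, try a small portion of the no-fucosyltransferase control spiked with standard. If neither digests, clean up your samples by HILIC extraction. If only the standard does, try more enzyme, as GalNAc often comes off more slowly.

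Once that control digests fully, run both samples side by side, holding some back. HexNAc that survives only in the fucosyltransferase sample, with an extra 146 Da, then supports protection by antennary fucose. Save today's failed digests too, because you can clean them up and use them for these trials.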